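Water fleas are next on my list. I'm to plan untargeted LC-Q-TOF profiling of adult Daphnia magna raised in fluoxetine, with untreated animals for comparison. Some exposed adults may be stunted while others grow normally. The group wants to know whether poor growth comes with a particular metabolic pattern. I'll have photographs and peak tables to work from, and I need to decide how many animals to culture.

I'm tempted to put ten in a tube because they're tiny. But then I'd have ten body lengths and one profile, with no way to tell whose metabolites were whose.

More tissue doesn't necessarily mean more usable features, either. With 120-hour zebrafish, one larva can give roughly the filtered count of ten, possibly because ion suppression offsets the extra material. Severely abnormal drug-treated fish also differ metabolically from the rest. Coverage results aren't consistent across labs, and Daphnia is a different animal, so I'll measure it here.

I'll take same-age adults of one clone and prepare five alone and five sets of ten. Each kind gets blanks, repeated injections and a dilution series. Beyond counting peaks, I'll look at which ones pass, their scatter, and whether the lipids and amino acids we need are present.

If lone animals measure those well enough, I'll rear them separately and photograph and freeze 8–12 per condition, stunted and normal. If not, I'll culture enough for the smallest pools that do, grouped by growth.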